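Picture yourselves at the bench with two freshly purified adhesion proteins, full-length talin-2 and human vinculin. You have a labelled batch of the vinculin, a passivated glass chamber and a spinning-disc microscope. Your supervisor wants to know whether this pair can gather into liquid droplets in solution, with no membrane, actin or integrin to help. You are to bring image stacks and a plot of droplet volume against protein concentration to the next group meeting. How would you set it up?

Droplets appear in such images when vinculin links talin dimers into a network. Both proteins, however, are folded shut. With nothing else to open talin, everything depends on how open your vinculin is.

You will be tempted by the familiar activated mutant, N773A/E775A. But vinculin's head holds its tail through two contacts, and that mutant weakens only one. Expect essentially no droplets while either survives.

So first, make full-length vinculin with N773A and E775A in the head, together with K944Q, R945Q and K1061Q in the tail. These five suffice, though fewer might work. Express it in bacteria with a C-terminal SNAP–His tag for labelling. Do not use D1 alone, which binds talin but probably cannot connect the dimers.

Second, keep talin-2's dimerisation domain. Talin-1 makes smaller droplets. The talin-2 mutation E1772A boosts condensation, although that protein will not condense by itself.

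Third, premix the stocks and dilute them into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Count the salt your stocks bring, because condensation is sensitive to it.

Fourth, titrate, taking 1 to 6 µM of each protein as a first guess. After an hour at room temperature, image and sum the droplet volumes. Look for spheres that fuse and recover after photobleaching, and compare equal ages, since recovery slows with time.

Finally, run controls. Wild-type vinculin should fail, adding A50I to your mutant should abolish droplets by blocking talin binding, and removing talin's dimerisation domain should strongly suppress them. If every chamber is empty, check the vinculin construct before adding crowder.

Remember that this rule comes from low-salt, crowded mixtures, and other buffers or cells may differ. If excess integrin β1D tail or a PI(4,5)P2 bilayer opens talin, wild-type vinculin will do.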